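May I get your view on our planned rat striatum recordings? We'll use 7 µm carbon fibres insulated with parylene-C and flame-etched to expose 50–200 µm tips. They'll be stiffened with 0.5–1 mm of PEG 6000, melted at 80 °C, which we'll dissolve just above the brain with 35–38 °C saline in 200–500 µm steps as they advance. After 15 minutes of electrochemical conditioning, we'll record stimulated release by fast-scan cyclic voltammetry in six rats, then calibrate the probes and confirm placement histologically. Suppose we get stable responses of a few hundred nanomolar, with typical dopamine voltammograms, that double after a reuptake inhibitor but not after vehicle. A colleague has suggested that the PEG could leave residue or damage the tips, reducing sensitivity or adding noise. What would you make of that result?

Let's follow the PEG first. It goes on at 80 °C, which carbon and parylene-C tolerate briefly, and leaves in warm saline, where it is highly soluble. Any trace carried into the brain keeps dissolving, and conditioning then refreshes the carbon surface. Little should remain by the first stimulation.

Now we follow dopamine. It leaves the terminals, and transporters recapture much of it. The remainder reaches the fibre, adsorbs, oxidises and is partly reduced again. A substantial film would weaken or slow that signal, while serious tip damage would tend to produce noise or an unstable background. We instead have stable responses with typical voltammograms. Could residue washing off mimic the doubling? That should also happen after vehicle, and it doesn't.

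Finally, we convert current to concentration using the same probe. A lasting sensitivity loss enters the calibration too, so it largely cancels, and a constant loss cancels from the drug ratio entirely.

We should read this as real evoked dopamine, roughly a few hundred nanomolar, enhanced by reuptake inhibition, with the PEG procedure leaving the probes fit for purpose. We would need a comparison with uncoated probes only to claim that PEG has no effect at all.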